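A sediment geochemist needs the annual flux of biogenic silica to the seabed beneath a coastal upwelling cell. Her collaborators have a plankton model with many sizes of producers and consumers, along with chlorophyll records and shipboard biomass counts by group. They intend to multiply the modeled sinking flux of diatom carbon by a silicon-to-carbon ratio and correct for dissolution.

Silica flux depends on diatoms, whose biomass reflects growth minus losses. Grazing stops below a threshold T, so prey can accumulate to that level uneaten. Equal thresholds also shelter tiny cells, the strongest nutrient competitors, so diatoms and silica can be underestimated despite realistic chlorophyll. Since bigger grazers eat bigger cells, T should rise with grazer volume V (µm³). Use the provisional, empirical scaling T = 0.012·V^0.27 mmol C/m³, and drive ingestion with max(F − T, 0), where F is summed preference-weighted prey. Verify diatom biomass against the shipboard counts before calculating silica.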